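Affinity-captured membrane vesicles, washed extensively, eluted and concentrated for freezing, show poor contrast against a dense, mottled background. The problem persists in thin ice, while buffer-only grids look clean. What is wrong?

The likeliest culprit is soluble protein and small debris in the eluate, which even extensive washing can leave. Competing peptide or protease also goes in after the washes. The concentrator retains everything above its cutoff, forming a carpet that thin ice won't cure. A clean buffer grid only clears the eluent if it contained that reagent and was concentrated the same way.

Other sources are antibody or streptavidin shed from the beads, especially after acid elution, and protein released from vesicles ruptured during concentration.

For all of these, add size exclusion after elution. Vesicles run in the void while smaller material lags behind, which can greatly improve contrast and distribution. Load 0.5 ml onto a Superose 6 Increase 10/300, pool the void at about 8.5 to 9 ml, concentrate and freeze immediately. The gain varies, so compare with pre-column eluate at matched vesicle concentration and ice thickness. Alternatively, use a small Sepharose CL-4B column, or spin at 100,000 g for an hour, resuspend gently and repeat. If vesicles are breaking, keep buffers isotonic and concentrate less.

To find the source, take unloaded beads through the same elution and concentration, then freeze a grid. Mottling there implicates the reagent or beads. Also pellet some sample and silver stain a gel of the supernatant. Look for your protease, antibody chains near 50 and 25 kDa, or many bands suggesting carryover or leakage. Small peptides may run off the gel.

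If you can't afford the losses, adsorb dilute vesicles onto graphene oxide or thin continuous carbon, then wash with two or three drops of buffer before blotting. Keep the grid wet throughout.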